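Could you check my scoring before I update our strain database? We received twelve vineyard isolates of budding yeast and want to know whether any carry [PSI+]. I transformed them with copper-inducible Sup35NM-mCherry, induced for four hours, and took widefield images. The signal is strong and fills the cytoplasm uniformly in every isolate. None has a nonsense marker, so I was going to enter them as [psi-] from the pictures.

Entering twelve negatives could mislabel every carrier in your collection. Strains known to be [PSI+] usually give the same picture with Sup35NM-mCherry. The likely, though unproven, explanation is that the fusion is cut into fluorescent pieces that cannot aggregate, so a strong signal is no reassurance. Enter "undetermined" for now and proceed as follows.

1. Retransform the isolates with Sup35NM-GFP. This change matters most.
2. Put that plasmid into a known [PSI+] strain and a [psi-][pin-] strain too.
3. Induce everything together with 50 µM copper sulfate, for the shortest time that gives clear foci in the known carrier. If it shows none, you cannot interpret any negative.
4. Compare each isolate's fraction of cells with foci against both references. Tally rings and rods apart, as they suggest new aggregation in [psi-][PIN+] cells.
5. Since you lack a nonsense marker, confirm the calls by looking for SDS-resistant Sup35 on a semi-denaturing agarose gel.

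An isolate can be entered as [psi-] when it stays diffuse beside a working positive control and the gel agrees.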